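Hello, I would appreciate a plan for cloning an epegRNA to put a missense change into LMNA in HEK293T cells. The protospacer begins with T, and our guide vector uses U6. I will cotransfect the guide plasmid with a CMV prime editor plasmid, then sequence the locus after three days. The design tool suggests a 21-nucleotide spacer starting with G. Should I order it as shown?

Most people would accept the suggested leading G, and you should too. That extension becomes a concern when editor and guide arrive as ribonucleoprotein in virus-like particles, where a small, fleeting dose leaves no way to make up for poor loading. Your cells receive plasmids and will keep producing both components for days, and under those conditions an added G is often tolerated. Order the 21-mer, verify the clone and transfect replicate wells alongside an untreated control. On day three, report indel-free, correctly edited reads over total aligned reads.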